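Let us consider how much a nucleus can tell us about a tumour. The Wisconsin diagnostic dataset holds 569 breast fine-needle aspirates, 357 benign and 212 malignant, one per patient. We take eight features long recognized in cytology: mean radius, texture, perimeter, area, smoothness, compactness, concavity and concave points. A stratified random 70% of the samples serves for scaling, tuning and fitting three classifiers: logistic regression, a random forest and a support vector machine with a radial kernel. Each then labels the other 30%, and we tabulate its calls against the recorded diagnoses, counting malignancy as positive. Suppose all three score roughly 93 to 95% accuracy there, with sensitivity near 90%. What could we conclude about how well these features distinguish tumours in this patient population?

My first thought is whether the classifiers could have learned quirks of their training samples. A random forest or a radial kernel certainly can, but scaling, tuning and fitting all used only the roughly 398 training cases. Noise learned there would not help on the other 171, and with one aspirate per patient, nobody appears on both sides. Any overfitting has therefore already been paid for in the test scores. Picking the best of three afterwards could add slight optimism, but all three are reported and they differ by only about three patients.

Next I wonder how much a test set of this size can establish. It holds about 107 benign and 64 malignant samples, so calling everything benign would score 63%. An accuracy of 94% means about ten errors, with a rough 95% interval of 89 to 97%. A lucky split could account for a few points, but not a thirty-point advantage. Sensitivity is less precise, since about 58 detections among 64 cancers gives an interval of roughly 81 to 96%.

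I would conclude that these eight nuclear features, taken together, distinguish malignant from benign aspirates well in this population. For similar patients, sampled and measured in the same way, I would expect accuracy in the low to middle nineties, specificity around 95 to 98%, and about one cancer in ten missed at the thresholds used. The results do not rank the classifiers, although logistic regression keeping pace suggests that a simple boundary captures most of the usable signal.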